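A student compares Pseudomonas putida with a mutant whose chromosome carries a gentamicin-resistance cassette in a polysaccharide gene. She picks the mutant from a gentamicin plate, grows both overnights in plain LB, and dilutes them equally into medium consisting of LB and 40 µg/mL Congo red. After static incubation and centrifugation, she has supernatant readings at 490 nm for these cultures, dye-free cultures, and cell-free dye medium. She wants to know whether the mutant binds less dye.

**Question 1. When can an antibiotic make lost color a misleading measure of binding?**

The problem arises when gentamicin shares the liquid medium with Congo red. It can precipitate the dye, which then pellets with the cells and is counted as bound. Even a cell-free control containing gentamicin cannot reliably correct that loss.

**Question 2. Does that concern apply to her tubes?**

It does not. Gentamicin was last used in the plate, the overnights grew in plain LB, and the assay medium held only LB and dye. Carrying a resistance gene puts no antibiotic into a culture. Because the cassette is chromosomal, there is also no plasmid to lose. She can use her readings as they stand.

**Question 3. How should she compare the strains?**

She should calculate percent bound as 100 × [1 − (S − B)/C]. Here S is the sample absorbance, B belongs to the matching dye-free culture, and C belongs to the cell-free dye medium. After normalizing to biomass if growth differs, she can read a consistently lower mutant value as reduced binding.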